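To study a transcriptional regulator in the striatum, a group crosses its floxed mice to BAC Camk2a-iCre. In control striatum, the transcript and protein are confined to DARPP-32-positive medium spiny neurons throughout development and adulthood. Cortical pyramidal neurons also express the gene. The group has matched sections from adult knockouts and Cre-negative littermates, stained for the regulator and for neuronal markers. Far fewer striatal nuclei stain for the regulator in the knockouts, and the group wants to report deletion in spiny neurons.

**Question 1. Could deletion in another striatal cell type explain the missing signal?**

No. That concern arises when cholinergic interneurons express the floxed gene. Despite its reputation as a projection neuron driver, this line recombines in roughly 80% of them. An efficiently deleted gene largely restricted to those cells can therefore lose about 80–90% of its positive striatal nuclei while the cells survive.

Here, striatal expression is confined to spiny neurons at every age. The fraction of positive cells that are cholinergic is zero, so recombination in the interneurons removes no protein. The ordinary reading is right, and a reporter cross to score cholinergic cells would not change it.

**Question 2. How should the group quantify the deletion?**

It should make the usual littermate comparison. First, choose sections at matching rostrocaudal levels and image them with identical settings. Next, with genotype concealed, count regulator-positive nuclei and divide by the sampled area in square millimeters. Average the sections within each mouse so that the animal is the unit of analysis. Then calculate the fractional loss as 1 − (knockout density ÷ control density).

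Finally, count DARPP-32-positive cells separately. If their density is preserved, the neurons remain and have lost the protein. If it falls, either cells have died or the marker has declined, and a general neuronal stain helps to distinguish these possibilities.

**Question 3. What may the group conclude if spiny neuron density is normal?**

It may report deletion in surviving medium spiny neurons, with the efficiency measured for that region and age. That conclusion does not assign any behavioral change to the striatum, because cortical pyramidal neurons also express the gene and are targeted by the driver. A behavioral claim would require a more selective deletion or local rescue. The histological claim can go ahead as planned.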